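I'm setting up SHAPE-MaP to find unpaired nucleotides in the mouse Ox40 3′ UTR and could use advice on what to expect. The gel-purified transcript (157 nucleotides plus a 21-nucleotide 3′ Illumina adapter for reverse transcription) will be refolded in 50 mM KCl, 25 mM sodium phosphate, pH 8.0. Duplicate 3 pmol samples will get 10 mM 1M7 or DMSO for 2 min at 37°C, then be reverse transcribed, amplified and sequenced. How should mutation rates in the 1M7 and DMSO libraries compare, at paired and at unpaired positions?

Unpaired, flexible positions should show clearly higher mutation rates with 1M7 than with DMSO, while paired positions should stay close to the DMSO background. As rough figures, expect 0.1–0.3% with DMSO regardless of pairing, and around one to several percent at reactive positions with 1M7.

The reagent acylates the 2′-hydroxyl of flexible nucleotides, and reverse transcriptase under MaP conditions, usually with manganese, reads through the adducts and leaves substitutions or deletions. Paired nucleotides rarely reach a reactive geometry. The DMSO library records only transcription, copying and sequencing errors. Two minutes is enough, because 1M7 hydrolyses with a half-life of roughly 15 seconds under these conditions.

The adapter could in principle pair with the UTR, but to change the fold it would need a complementary stretch good enough to outcompete the local hairpins. That is unlikely for an unrelated 21-nucleotide tail at the 3′ end, and nothing here suggests such a match. It also places the primer site outside the UTR, letting you read the UTR's last nucleotides.

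Subtract the DMSO rate from the 1M7 rate at each position, normalise, and compare the duplicates, aiming for several thousand reads per nucleotide. Helix ends and G–U pairs may be intermediate, and some stacked loop residues will be quiet. Overall, you should see stretches of low reactivity marking stems, separated by peaks at loops, bulges and linkers.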